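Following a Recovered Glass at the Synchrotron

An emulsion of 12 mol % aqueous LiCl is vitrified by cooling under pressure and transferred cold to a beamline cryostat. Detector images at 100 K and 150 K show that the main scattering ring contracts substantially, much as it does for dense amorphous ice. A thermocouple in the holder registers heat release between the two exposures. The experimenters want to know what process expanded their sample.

The telling detail is the concentration, which lies somewhat above the roughly 10 mol % limit estimated for polyamorphism in pressure-vitrified LiCl. A solute-dominated glass retains its densification until its molecules can move, and then expands and gives off heat. This happens near water's transformation temperature, so two images and an exotherm cannot identify the mechanism on any instrument. Two distinct glasses, however, should each have their own glass transition.

Begin by making a concentration series by the same route, with a concentrated solution and pure amorphous ice as references. Pressure-anneal the samples to expose the dense state's transition. One route is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench.

Next, heat each in a calorimeter at 30 K/min, stopping after the first exotherm and before crystallization. Anneal near 128 K for 30 minutes to bring out any weak low-density transition, then cool and reheat.

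The comparison of the magnified scans matters most. Polyamorphic LiCl first shows a transition near 120 K, followed by a spike and the exotherm, and shows a different transition on reheating. Relaxing LiCl shows the concentrated reference's large step near 140–142 K both times. Some preparations give a large 140 K step on reheating despite being polyamorphic, so relaxation requires that the lower transition be missing from the first scan.

For supporting evidence, vary the heating rate q over 10–50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. Expect activation energies E of about 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.

Finally, record images every 2 K. A jump with coexisting rings supports polyamorphism, while drift over about 10 K favors relaxation. Salt-broadened rings can overlap and imitate drift, so calorimetry must agree.

If both indicate relaxation, describe continuous relaxation toward the ambient-pressure structure, although a hidden sharp component remains possible. Findings vary among laboratories, so verify the limit in your own series.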